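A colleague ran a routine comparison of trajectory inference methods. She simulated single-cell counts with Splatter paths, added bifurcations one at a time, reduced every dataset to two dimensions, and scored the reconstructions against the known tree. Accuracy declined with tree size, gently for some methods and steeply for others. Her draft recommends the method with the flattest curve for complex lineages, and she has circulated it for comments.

The recommendation is premature, because the draft never establishes that the counts still follow the labelled tree. Splatter changes expression from waypoint to waypoint without making branches diverge. As bifurcations accumulate, unrelated segments increasingly end up side by side, and methods join them. The flattest curve may therefore belong to whichever method best tolerates these short-circuits. I would revise the work as follows, with the first, third and fourth steps mattering most.

1. Measure the overlap. Colour each embedding by true branch and look for folding. Then find the share of nearest-neighbour edges connecting branches without a shared branchpoint, in normalized expression and in every embedding. This is a sensible but unvalidated indicator. If it is high throughout, suspect the simulation. If it is high in one embedding alone, suspect that embedding.

2. Keep more dimensions as the trees grow, and see whether the conclusions move. Two dimensions can create crossings by themselves.

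3. Graph overlap against bifurcation count, then accuracy against overlap within each count. Confine the headline comparison to levels with little overlap, and present the others apart. Let these graphs set the cutoff, since no universal one exists.

4. Reproduce the exercise with a simulator built on different principles, such as PROSSTT. Apply the same checks, and use equal cells per branch at every level.

5. Assess branch assignment by normalized mutual information, which punishes both splits and mergers. Assess ordering along the longest true trajectory, because parallel branches have no comparable order. Use gamma = (C − D)/(C + D), with C concordant and D discordant cell pairs.

6. Keep the recommendation only if the lead survives on well-separated trees from both sources. A lead found only on folded trees matters only for tissues with similar geometry.

Evidence on which methods suffer most is limited, so her own reanalysis should decide. If the branches prove well separated, this artefact does not explain her curves.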